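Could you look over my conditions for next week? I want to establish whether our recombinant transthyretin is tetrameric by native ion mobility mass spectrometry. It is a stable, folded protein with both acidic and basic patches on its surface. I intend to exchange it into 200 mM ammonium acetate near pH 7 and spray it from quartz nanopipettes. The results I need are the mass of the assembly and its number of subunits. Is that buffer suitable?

Yes, it is suitable. Salt concentration becomes a concern when you want compact ions from a disordered chain with oppositely charged ends. In acetylated α-synuclein sprayed from nanopipettes, higher ionic strength can favour extended ions, probably by screening attraction between those ends. That kind of work starts at 20 mM ammonium acetate without NaCl.

Your protein has a stable fold, and you are counting subunits. Its charged surface patches do not make it a loose chain, so ordinary ammonium acetate concentrations are right. Salt can even make the ions of folded proteins more compact.

Exchange the sample thoroughly to remove nonvolatile salts that would broaden the peaks. Calibrate the mass scale over the range you need, and keep activation gentle enough to preserve the assembly. Assign the charge series, calculate the intact mass and divide by the subunit mass. Repeat at a lower protein concentration to check that the assembly is not an artefact of crowding in the droplets.

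Go ahead with 200 mM ammonium acetate, adjusting the source for stable spray and resolved peaks.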